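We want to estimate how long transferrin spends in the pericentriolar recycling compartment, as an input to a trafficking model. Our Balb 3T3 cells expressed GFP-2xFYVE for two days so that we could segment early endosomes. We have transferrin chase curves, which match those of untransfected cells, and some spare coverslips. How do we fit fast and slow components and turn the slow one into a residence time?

Start from what produces the curve. If a fraction f of transferrin leaves through the central compartment, a simple description of the remaining signal is

F(t) = (1 − f)exp(−k₁t) + f exp(−k₂t).

You would like 1/k₂ to approximate central residence time. Yet F sums over the whole cell, so any pool emptying at that rate gives the same term.

That ambiguity matters because 2xFYVE sequesters PI3P, which early endosomes need to supply the central Rab11a compartment. Like a Vps34 inhibitor, the probe can eliminate that compartment while transferrin leaves at its usual rate, apparently straight from early endosomes. You could be timing a structure that is absent. Location must therefore be measured separately.

1. Compare probe cells with untransfected neighbours, GFP alone and the non-binding double C215S probe.
2. Load transferrin for 45 minutes, stain Rab11a, Rab5 and γ-tubulin across parallel coverslips, and collect confocal stacks, which catch clusters beneath the nucleus.
3. Measure background-corrected Rab11a in a 90-degree sector facing the centrosome and extending half a nuclear diameter (J), under the nucleus (S), and elsewhere (P). Divide each by J + S + P. Normally J holds about half.
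4. Calculate three-dimensional Manders overlap as transferrin intensity in marker-positive voxels divided by total transferrin intensity. Affected cells lose Rab11a overlap and hold transferrin with Rab5.
5. Plot these values against GFP intensity. A brightness cutoff alone is unsafe, since dim cells can also lose central transferrin.
6. Confirm PI3P dependence in untransfected cells with 3 µM VPS34-IN1 for an hour. EEA1 should leave endosomes, and the cluster should scatter, returning about 30 minutes after washout.

Unless some expression level matches the controls, fit new curves from probe-free cells, and segment early endosomes by staining endogenous EEA1 after fixation.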